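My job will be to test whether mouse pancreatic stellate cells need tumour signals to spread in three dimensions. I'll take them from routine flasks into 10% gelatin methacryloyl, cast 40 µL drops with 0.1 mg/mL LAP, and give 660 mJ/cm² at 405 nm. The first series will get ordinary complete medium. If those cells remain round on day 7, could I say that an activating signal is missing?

The usual worry would be that a hydrogel offers nothing to grip, but this one is made from gelatin, which carries its own attachment sites.

What bothers me more is that my supposedly untreated cells will already have been treated, by the step that holds them in place. Cells can answer such a step with stress and lose the activity one hoped to see. It happens when ribosomes are stalled with drugs to preserve their partnerships with other proteins: heavy dosing reduces the signal, probably because the cell stops initiating translation.

Curing is my holding step, and spreading is the activity at risk. I would underestimate what the cells do unprompted, then go hunting for a tumour factor they don't need.

So roundness wouldn't justify that claim. LAP and 405 nm light together can kill these cells even at this low dose, with radicals the likely culprit. I'll give half the flasks 5 mM N-acetylcysteine for two hours at 37 °C, and won't raise it to 25 mM, which protects less well. After three PBS washes I'll harvest and cure promptly. The gels should set, more cells should survive, and networks should appear within the week in ordinary medium. I'll stain both groups for viability before adding any activating factor.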